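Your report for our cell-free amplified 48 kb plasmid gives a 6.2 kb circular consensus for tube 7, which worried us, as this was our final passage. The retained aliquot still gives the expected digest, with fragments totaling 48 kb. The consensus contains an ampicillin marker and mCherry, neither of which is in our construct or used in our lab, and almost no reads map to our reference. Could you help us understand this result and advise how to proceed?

This result most likely belongs to another sample, and it is not evidence that your final passage failed. Deletion or rearrangement of your plasmid could not create ampicillin resistance and mCherry genes, and would leave reads that still map to your reference. Your digest also supports an intact 48 kb construct. Please set this consensus aside, and we're sorry for the worry it caused.

There are three plausible explanations, in order of likelihood:

- A tube, well or barcode was misassigned, quite possibly on our side, since your lab doesn't use these markers. In that case, your reads may be under another sample's identifier.
- Your sample produced very few reads, and a little carryover from another plasmid was assembled instead. A low total read count would point to this.
- A foreign plasmid contaminated the submitted tube or library and dominated it, as small circles often sequence more efficiently than large ones.

We'll check the sample tracking and read counts, search the run for reads matching your reference, and compare the 6.2 kb sequence with other samples processed alongside yours. Finding your reads under another barcode would confirm a mix-up.

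The quickest way to settle it is to resequence from your retained aliquot with a new library and barcode. Please send a portion, ideally about 1 µg at 50 ng/µl or more by fluorometric measurement, and keep some in reserve. Use wide-bore tips, avoid vortexing, and label it as a 48 kb cell-free product. Include the reference and digest image so we can compare them with the assembly. If material is scarce, tell us how much you have before amplifying more, since that would add another passage.

Should the same 6.2 kb plasmid appear again, an mCherry PCR on your retained tube, with a water control, would help locate the contamination. There is no reason to repeat the passages now.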